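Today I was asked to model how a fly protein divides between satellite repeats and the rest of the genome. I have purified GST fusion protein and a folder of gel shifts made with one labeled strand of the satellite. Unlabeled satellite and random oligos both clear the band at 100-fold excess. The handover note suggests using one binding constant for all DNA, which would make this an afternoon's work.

First I need separate, directly measured affinities for the labeled strand, its complement, the duplex, and scrambles of the same length and composition. Everything my model predicts will depend on their ratios.

Could I get those from the folder? With limiting protein and saturating probe, the surviving signal is roughly 1/(1 + x/r), where x is fold excess and r is competitor Kd over probe Kd. Equal dissociation constants leave 1%, and a tenfold preference leaves 9%. Both could look like empty lanes, yet they imply very different models. And nobody offered the protein the other strand, so even a careful titration of these competitors could miss its favorite.

I'll also order versions with different repeat counts, padded to one length, and find where binding levels off. A lone copy might give me a false negative.

For surface plasmon resonance, I'll capture each biotinylated DNA at about 60 response units. I'll inject buffer, then 50, 100, 200, 400 and 800 nM protein, with three minutes on and ten off, moving the range if it fails to bracket a Kd.

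Equilibrium responses go into R = Rmax × P/(Kd + P), with P the protein concentration. If simple kinetics fit, koff/kon will do. Since the repeats hold multiple sites, my preferences will be ratios of apparent constants. Anything too weak to fit enters the model as a lower bound on Kd.

GST alone must show no binding, and a binding-site mutant, if we have one, should bind less. Should chip and gel disagree, I'll rerun the gel with the best binder, subsaturating protein and a ladder of competitor doses. Buffer or tethering could contribute, and I don't know how often such gels conceal strong selectivity.

For now I'll reply that the protein binds DNA, including unrelated DNA in excess, with its preference undetermined. One constant is defensible for these sequences only if they measure alike, and predictions about nuclei will still need testing in cells.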